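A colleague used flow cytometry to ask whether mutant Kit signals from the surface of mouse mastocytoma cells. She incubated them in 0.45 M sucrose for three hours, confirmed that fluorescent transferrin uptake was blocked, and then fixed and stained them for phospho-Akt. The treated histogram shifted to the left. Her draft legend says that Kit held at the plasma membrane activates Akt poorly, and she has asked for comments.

Most people would begin with a clathrin block and a transferrin control, as she did. However, when that entrance closes, constitutively active Kit appears to enter through rafts, acquire more ubiquitin and be destroyed faster. Mature receptor is visibly depleted within about three hours. Her histogram could therefore reflect missing Kit, and blocked transferrin uptake establishes neither its location nor its abundance. She should repeat the experiment as follows.

1. Dissolve Pitstop 2 and filipin in DMSO, making the filipin fresh and shielding it from light. Pitstop 2 avoids the osmotic stress of sucrose.
2. Divide the cells among vehicle, 50 µM Pitstop 2, 1 µg/mL filipin, and the combination. Add the drugs at the same moment and leave them for three hours at 37 °C.
3. Take aliquots from every tube for cytometry, microscopy and lysis.
4. For microscopy, fix in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit and transferrin receptor.
5. Blot the lysates for both receptors and p85, separating mature Kit at about 160 kDa from immature Kit at about 145 kDa. Total Kit fluorescence on the cytometer cannot distinguish them.
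6. Calculate mature Kit divided by p85, relative to vehicle. Expect a drop with Pitstop 2 alone, which can deplete transferrin receptor too. Accept the combination only if it preserves the mature band and gives plasma membrane staining.
7. Only then compare phospho-Akt, normalised to total Akt, using filipin alone to expose effects of cholesterol disruption.

The sixth step matters most, because rescue has only qualitative support from a single mouse line and findings elsewhere are mixed. If her band is not restored, she should titrate filipin while watching membrane integrity, and consider whether serum is binding the drugs. Until then, the legend cannot attribute the shift to location.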